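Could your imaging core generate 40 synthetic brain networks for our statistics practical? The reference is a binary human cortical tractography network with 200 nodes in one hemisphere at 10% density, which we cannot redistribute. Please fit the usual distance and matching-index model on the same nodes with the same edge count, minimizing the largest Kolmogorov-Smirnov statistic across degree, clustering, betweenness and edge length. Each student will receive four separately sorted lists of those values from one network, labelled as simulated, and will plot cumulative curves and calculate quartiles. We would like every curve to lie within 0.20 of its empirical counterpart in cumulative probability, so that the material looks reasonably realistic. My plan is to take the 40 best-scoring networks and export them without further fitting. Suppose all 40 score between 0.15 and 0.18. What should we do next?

The Kolmogorov-Smirnov statistic is the largest vertical distance between two cumulative curves, which is exactly the quantity the request limits to 0.20. Each network's score is the largest of its four statistics. A score of 0.18 or less therefore puts all four curves within tolerance at every point, and a good match on degree cannot conceal a poor match on edge length, as it could in an average.

Quite different networks can nevertheless earn the same score. The distributions do not record which node has which value, so a synthetic network could put its hubs in the wrong regions, or pair degree with clustering incorrectly, without penalty. That would matter if students were mapping hubs or correlating measures across nodes. They will instead receive separately sorted lists, from which location and pairing have already been removed. Their curves and quartiles depend only on the distributions that were fitted.

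Choosing the best 40 makes the scores optimistic as a description of the model's usual output. However, these particular networks are the product, and each has been measured against the intended reference. No claim is being made about future simulations or other brains. Tied degree values would complicate a significance test, but leave the distance between curves perfectly well defined. Using the same nodes and edge count also keeps the measures on comparable scales.

A gap of 0.18 will be visible, and some quartiles may differ noticeably from the empirical ones. That is within the standard chosen for reasonable realism, and the simulated label tells students not to treat their answers as anatomical measurements. Further fitting would cost time without changing what they learn, and the exported lists do not contain the restricted network's connections.

Given the stated scores, compliance follows from the definition of the statistic, so there is very little uncertainty. The core should export the four sorted lists from each of the 40 networks, label them as simulated and supply them for the practical without further fitting.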